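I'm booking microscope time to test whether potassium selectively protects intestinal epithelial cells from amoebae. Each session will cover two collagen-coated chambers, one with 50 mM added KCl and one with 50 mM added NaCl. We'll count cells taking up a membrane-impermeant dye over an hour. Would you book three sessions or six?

That depends on the gap you can expect, and your reference chamber receives a considerable treatment of its own. If a reference travels the same way as the test group, a large effect looks small or even reversed. In partly transfected tumour clusters, for example, unlabelled neighbours can detach more than the cells expressing an added gene, possibly because those cells influence them. Used as controls, they make increased detachment look like suppression.

Your comparator shifts by a different, still uncertain route. Adding 50 mM NaCl, or even choline chloride, blocks most amoebic killing. Six sessions could yield few deaths in either chamber and a false verdict of no selectivity.

Book a plate assay first. Test KCl, NaCl and choline chloride at twofold intervals between about 1.5 and 50 mM, against medium alone. Look for a reliably lower half-inhibitory concentration (IC50) with KCl, reproduced by potassium sulfate at equal potassium. Then image near the geometric mean of the IC50s for KCl and the strongest control, likely around 12 mM, and let the gap and variability there determine your session count.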